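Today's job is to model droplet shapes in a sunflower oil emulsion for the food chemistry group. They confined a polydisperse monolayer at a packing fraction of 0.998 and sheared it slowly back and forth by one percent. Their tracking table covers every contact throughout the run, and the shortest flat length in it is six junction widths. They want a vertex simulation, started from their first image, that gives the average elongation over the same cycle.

The usual approach is to exchange neighbors when junctions touch, and its weakness is that real contacts can collapse sooner, with about one junction width still flat, even without adhesion. When contacts get that short, the classical cutoff can delay rearrangements and make a simulation yield too late.

Here the shortest contact stays six junction widths long. Nothing approaches either threshold, and the group only wants the cycle they measured. Both cutoffs would therefore give the same shapes, and there are no collapses to calibrate against.

I'll keep the standard junction center cutoff, ℓ = 2.0√((1−φ)/ρ), where ρ is droplets per area. At φ = 0.998, ℓ√ρ is about 0.09, comfortably below the model's limit of roughly 0.3. I'll build the network from their image, preserve the droplet areas, and apply the one percent cycle in small steps, relaxing after each. Then I'll triangulate the centers, give each triangle an elongation tensor of magnitude ln(aspect ratio)/2 along its long axis, and average by area. That gives the curve they asked for.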